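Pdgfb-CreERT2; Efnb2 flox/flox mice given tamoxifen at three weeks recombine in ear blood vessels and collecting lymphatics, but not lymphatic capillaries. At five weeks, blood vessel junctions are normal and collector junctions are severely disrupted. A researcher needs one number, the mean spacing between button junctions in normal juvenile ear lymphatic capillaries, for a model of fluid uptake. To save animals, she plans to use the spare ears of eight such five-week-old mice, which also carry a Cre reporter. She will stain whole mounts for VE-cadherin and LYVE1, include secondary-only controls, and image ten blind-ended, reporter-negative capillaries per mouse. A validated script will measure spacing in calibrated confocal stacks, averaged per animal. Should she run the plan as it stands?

Her script will measure the distance between VE-cadherin segments in the capillaries of these particular mice, and it should do that well. LYVE1 and blind ends identify the vessels, secondary-only controls check background, and calibrated stacks averaged per animal give eight proper replicates. What matters is whether that distance can stand for a normal ear.

The obvious concern is deletion of Efnb2 in the capillaries themselves. A negative reporter does not perfectly guarantee an intact gene, but you say this driver spares the capillaries, so the two together reasonably settle it. The normal blood vessel junctions also argue against gross leakage from the blood side.

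However, those capillaries drain into collectors whose junctions are severely disrupted. Leaky collectors can return lymph to the tissue and impair drainage, changing the flow and pressure experienced by the capillaries upstream. Buttons are remodelable structures that mature after birth and can shift toward continuous zippers as their surroundings change, for example during inflammation. These capillaries may have spent up to two weeks of juvenile growth under abnormal conditions, so their spacing could have changed without any recombination in their own cells.

That shift has not been measured and might be small, but nothing in her plan would reveal it. All eight mice share the defect, and choosing reporter-negative capillaries does not free them from their collectors. She could obtain a tight, convincing mean and build the effects of faulty drainage into a model of normal uptake. Showing that the spare ears are representative would require normal ears, which would supply her number directly.

She should therefore change the tissue and keep the staining and analysis, using ears from normal five-week-old mice of the same background. Spare ears from Cre-negative littermates, or from wild-type mice already being culled, would still save animals.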